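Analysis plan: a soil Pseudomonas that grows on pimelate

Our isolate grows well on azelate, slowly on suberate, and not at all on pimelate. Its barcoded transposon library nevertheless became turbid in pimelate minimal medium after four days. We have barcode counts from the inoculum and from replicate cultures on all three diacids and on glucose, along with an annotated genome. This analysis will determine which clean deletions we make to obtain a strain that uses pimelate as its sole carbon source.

The conventional analysis would nominate only the highest-scoring gene, but among cells that cannot grow, even a feeble grower becomes hugely enriched. A second repressor may still restrict the pathway, and mutants with one insertion cannot reveal what removing both would do.

We will calculate fitness as log2(final/initial abundance), normalized so that a typical gene scores zero. Every regulator with pimelate fitness above 1 and t above 4 will remain a candidate, however far behind the leader. We will favor a partner that scores strongly on suberate or azelate, is neutral on glucose, and adjoins negatively scoring catabolic genes that could complement the leader's targets.

The first construction round will contain three in-frame deletion strains: leader, partner, and both. The double will proceed even if neither single grows.

Replicated curves on each diacid will compare lag, rate, and final density with the wild type. Evidence for such pairing is limited, and it requires an intact native pathway, so these curves will decide. If a single matches the double, we will retain the single.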